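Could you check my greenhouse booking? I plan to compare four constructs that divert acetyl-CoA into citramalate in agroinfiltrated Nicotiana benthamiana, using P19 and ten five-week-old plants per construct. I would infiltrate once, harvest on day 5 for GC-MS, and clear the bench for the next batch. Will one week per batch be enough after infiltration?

A single early sampling always makes me ask whether the product can appear in time, because slow producers otherwise get counted as dead ones. Brain slices from old rats, for instance, can seem poor at weakening their synapses, yet largely catch up given a few more hours.

That error requires a lag that outlasts the experiment. In your host, it affects the polymer poly-3-hydroxybutyrate made in the cytosol, which can be undetectable at days 3–5, probably through slow accumulation. That product calls for re-infiltration on day 5 and harvest on day 13.

Citramalate, however, is soluble, takes one enzymatic step, and is measurable by day 5 in these leaves. Book one week per batch. Infiltrate once, include your usual pathway-free controls, and harvest all ten replicates per construct on day 5.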